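Every calibration quietly assumes that future cases will resemble the ones used to make it.

Microbiologists can slow a liquid culture of Bacillus with the oxidant diamide and watch it recover. On agar, the same dose can allow no colonies at all. The crowd in liquid probably consumes the chemical, while isolated cells face a continually renewed supply.

Physiologists mimic fever by putting mice in a warm chamber. The setting that suits the common C57BL/6J strain overheats C58/J mice, possibly because they are so active, though that is untested. In both fields, a trusted number belongs to its original subjects.

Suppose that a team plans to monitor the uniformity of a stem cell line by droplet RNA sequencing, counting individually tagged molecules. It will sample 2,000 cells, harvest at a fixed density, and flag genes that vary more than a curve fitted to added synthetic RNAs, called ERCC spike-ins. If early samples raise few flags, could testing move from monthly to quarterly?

The curve is the borrowed dose or chamber setting, and the cells' genes are its new subjects. Spike-ins can be considerably noisier than native RNA, for unknown reasons. Unlike an empty plate or a hot mouse, the resulting error looks like good news: a mixed culture seems uniform, and surveillance is relaxed.

The remedy differs too, because there may be nothing to retune. Once each droplet's total is allowed for, native genes can show almost pure Poisson noise, the calculable scatter of random counting. The team should remove the spike-ins, simulate Poisson counts from each cell's total multiplied by each gene's overall share, and flag variation beyond that. Because findings differ among laboratories, it should verify this baseline on droplets filled from one RNA solution before changing the schedule.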